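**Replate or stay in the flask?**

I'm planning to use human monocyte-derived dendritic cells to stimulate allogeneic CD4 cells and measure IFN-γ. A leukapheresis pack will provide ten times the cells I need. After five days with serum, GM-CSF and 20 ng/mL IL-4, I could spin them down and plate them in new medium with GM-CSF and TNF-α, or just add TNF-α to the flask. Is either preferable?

**Best answer**

The standard objection to replating is cell loss, which your tenfold surplus makes unimportant.

The real difference is whether the differentiation signals get switched off. Cells go on responding to a factor after it has done its job, and that response can conflict with what you ask of them next.

In the flask, IL-4 would go on counteracting TNF-α. That reduces CD86, HLA-DR, CCR7 and chemotaxis, and you could lose around half your IFN-γ signal or more, making good responder T cells look mediocre.

So replate, and add proper washes to remove the IL-4. As little as 1 ng/mL lowers CCR7, which is only a twentieth of your starting dose. Pellet the whole culture, nonadherent cells included, and wash three times in large volumes of plain RPMI. Then give the cells 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4.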